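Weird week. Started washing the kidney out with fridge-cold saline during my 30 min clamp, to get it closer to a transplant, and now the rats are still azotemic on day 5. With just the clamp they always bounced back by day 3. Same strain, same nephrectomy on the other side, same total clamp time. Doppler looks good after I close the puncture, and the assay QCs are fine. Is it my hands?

Probably not. My best bet is the saline itself. Thirty minutes of warm clamping is a mild insult, and a cold saline flush can cause worse, longer-lasting injury than leaving the blood in. The likely reason is that cold and ischemia slow the sodium pump, and saline has no impermeant to stop the cells swelling and no buffer against ischemic acidosis. This may not hold in every setup, so check it as below. A rat kidney also rewarms within minutes in the abdomen, so you may be getting a brief chill followed by warm ischemia in a poor solution. Saline at 15 °C is unlikely to do better. Switch to HTK or UW at 4 °C, and keep the kidney in a small cup of slush, protected by wet gauze, until you unclamp. Vent the effluent through the vein and keep it out of the circulation, especially with potassium-rich UW.

Next I'd suspect flush pressure, since a small syringe can easily damage the endothelium and a good arterial Doppler won't exclude poor medullary flow. Give about 2 to 3 mL by gravity from roughly a meter, stopping when the kidney is evenly pale and the effluent is clear. If it goes tense, check the outflow.

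Third is the puncture, which could shed small clots or air, or cost enough blood to leave the rat underfilled. Patchy blanching or wedge-shaped infarcts would point to emboli, whereas solution injury should give more diffuse tubular necrosis, worst in the outer medulla. Prime the line carefully, give heparin at about 100 IU/kg before clamping, and replace losses with warm fluid. If you've saved any kidneys, look at those first.

To sort it out, run three or four rats each with clamp plus puncture only, your current saline flush, and HTK delivered identically. Hold core temperature at 37 °C and compare creatinine on days 1, 3 and 5. If only saline does badly, it's the fluid, though a firm comparison needs nearer eight per group. If both flushes do, look at pressure and venting, and if puncture alone does, it's the access or repair.

Should flushing remain troublesome, surface cooling alone will give you cold ischemia while you fix it. Meanwhile, check the azotemic rats daily for weight loss and dehydration, which can prolong the creatinine rise.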